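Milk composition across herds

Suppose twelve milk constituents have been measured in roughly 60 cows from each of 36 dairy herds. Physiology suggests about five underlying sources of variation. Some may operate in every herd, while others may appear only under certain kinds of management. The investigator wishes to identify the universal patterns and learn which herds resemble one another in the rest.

It is tempting to analyze each herd by PCA and demand Tucker congruence of .95 between solutions. However, every solution adapts to its own noise, and rotation may fail to separate universal from local components. Exact sharing is often missed even after maximal congruence rotation, so a coefficient in the high .80s says little against it.

Common and cluster-specific simultaneous component analysis builds sharing into the model and asks how much fit is lost. For herd i, with nᵢ cows, in cluster k, the model is

Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ.

Of Q components, Q−s have common loadings C and s have cluster loadings Bₖ. Scores Fᵢ have unit variance and are uncorrelated within herds.

1. Standardize each constituent within herds.
2. Set Q from prior knowledge, here five. Scree selection tends to undercount, so if you use it, also fit its second choice.
3. Choose the number of clusters by a scree test on all-specific models (s = Q), fitted as below.
4. Given a partition, initialize C from pooled data and Bₖ from cluster residuals.
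5. Obtain the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ and let Fᵢ = √nᵢ·UVᵀ. Regress all stacked data on common scores to renew C, and each cluster's data on specific scores to renew Bₖ. Iterate to convergence.
6. Move each herd to its best-fitting cluster and refit until none moves. Retain the best result from 25 random partitions plus the all-specific model's partition.
7. For s = 0 to Q, compute R(s) = 1 − residual sum of squares / total sum of squares. Select the s maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)]. This is the decisive step, since it shows where the remaining constraints cost little. Examine the curve for the endpoints, which the ratio cannot select. When Q is under four, use the smallest interpretable s at which fit flattens.
8. Rotate common and specific loadings separately, confirm agreement among starts, and present C as shared.

When all the counts must be estimated, expect the entire model to be right only about half the time, so always examine neighboring solutions. Similar specific components can appear common, and specific ones may still explain variance in other clusters. Correlations between common and specific scores cannot be represented, and behavior when nothing is shared remains untested.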